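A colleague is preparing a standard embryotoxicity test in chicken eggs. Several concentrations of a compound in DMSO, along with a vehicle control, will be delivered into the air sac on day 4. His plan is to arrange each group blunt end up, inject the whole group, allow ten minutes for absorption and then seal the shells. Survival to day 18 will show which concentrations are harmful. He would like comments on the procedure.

The groups and the endpoint are sensible, but the batch injection and the absorption period should both go. At this early stage, more embryos die when eggs stay upright after receiving DMSO in the air sac, even for only a few minutes. His plan imposes ten minutes on every egg, plus however long it takes to inject its neighbours. Vehicle controls are exposed too, and a group that takes longer to process can look more toxic than it is.

I recommend rewriting the procedure as follows.

1. Keep eggs horizontal, with turning, during the days before dosing.
2. Have melted paraffin wax and a horizontal rack within reach.
3. Take a single egg, turn it blunt end up and make a hole over the air sac.
4. Place 20 µl on the inner shell membrane and seal the hole.
5. Put the egg on its side straight away, and only then take the next.
6. Incubate horizontally, with turning, until the endpoint.

About ninety per cent of initially healthy embryos survive to day 18 under this routine. Its support is successful use rather than a direct comparison, so nobody can quote him a safe standing time.

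If the absorption period is compulsory, he should test it first. He should randomise about 20 DMSO-injected eggs to lie flat immediately and about 20 to stand for his longest wait, include flat uninjected eggs, and candle blind until day 18. Clearly higher mortality in the standing group means dropping the wait, though it does not reveal why the embryos died. If both injected groups do badly, he should check volume and technique, or incubation if uninjected embryos also die, and repeat. Good survival throughout makes a large penalty unlikely but leaves room for a modest one, so any wait should stay short and equal across groups.

Unless that requirement exists, he should delete the wait and adopt the six steps.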